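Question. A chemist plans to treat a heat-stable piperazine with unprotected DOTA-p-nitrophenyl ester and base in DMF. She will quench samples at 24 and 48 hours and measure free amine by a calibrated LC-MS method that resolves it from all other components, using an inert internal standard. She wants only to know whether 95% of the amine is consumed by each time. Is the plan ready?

Model answer. Variable injection volumes might seem a problem, but the internal standard corrects for them.

The design resembles a risky one, in which a reagent with spare reactive sites is followed solely through its partner's disappearance. That can conceal a product divided among several forms. Indeed, this conjugate can carry one to three extra p-nitrophenyl groups, which reduce the isolated yield unless they are cleaved at 70 °C for about 3 hours before HPLC.

For that to mislead, however, the answer must depend on measuring or collecting the product. Here only free amine is counted, and a molecule has left that pool whether or not its chelator carries extra groups. The plan is ready. She should take both samples without heating, convert the peak ratios to concentrations, and see whether 5% or less of the original amine remains.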